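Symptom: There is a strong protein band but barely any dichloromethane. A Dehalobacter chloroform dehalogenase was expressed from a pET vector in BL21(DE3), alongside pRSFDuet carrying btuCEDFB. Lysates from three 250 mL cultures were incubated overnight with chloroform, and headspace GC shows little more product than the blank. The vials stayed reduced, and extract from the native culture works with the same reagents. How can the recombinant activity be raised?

Remedy: Reclone the gene under trc and express it in DH5α. Abundant protein may lack its cofactors, and this pairing can clearly beat BL21(DE3) even on native B12 uptake.

Keep your pRSFDuet helper. DH5α has no T7 polymerase, yet this high-copy plasmid can still about double cobalt content and activity, possibly through background transcription.

The evidence covers few enzymes, so confirm the fix by measuring dichloromethane per amount of cells. Test the same plasmids in both hosts, and test the helper against empty pRSFDuet.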